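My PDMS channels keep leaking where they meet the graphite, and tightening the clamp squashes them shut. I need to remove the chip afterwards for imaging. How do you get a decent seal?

Your best bet is a flatter graphite surface and a thin PDMS layer backed by a rigid plate, clamped only lightly. Leaks usually follow cleavage steps or dust, and extra force closes the channel before it seals those gaps.

1. Fix the contact surfaces first. Cleave again until the channel area is mirror smooth with no lifted flakes, clean the PDMS with tape, and trim any raised rim from casting. Assemble dry, with at least 1 to 2 mm of sealing surface around the channel and ports.
2. Spread the load. Back a 2 to 3 mm PDMS slab with thick acrylic or glass, and tighten four screws evenly against spacers, starting at about 5% compression. If the graphite is smaller than the PDMS, recess it flush in a holder.
3. Reduce the pressure inside. Withdraw from the outlet at around 5 to 10 µL/min, with the inlet in an open reservoir, so suction helps hold the seal. Use short outlet tubing and support it so it cannot lever the chip up.
4. Stiffen the channel if it still collapses. Keep its width below about ten times its height, or add support posts. A thin, soft 20:1 PDMS sealing face under a normal 10:1 body helps it conform without the roof sagging.

To tell the causes apart, run dyed water under a microscope with the chip on a glass slide, then on graphite. A leak only on graphite points to steps, while a leak on both points to the PDMS, ports or clamp. If it starts only at higher flow, look for a restriction. Organic solvents such as toluene or dichloromethane swell PDMS and will need a different material.

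If it still leaks, cut the channel into a 0.25 to 0.5 mm silicone gasket under a rigid lid, which tolerates much firmer clamping. Avoid adhesives and grease, which spoil imaging, and flush and empty the channel before peeling gently from one corner.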